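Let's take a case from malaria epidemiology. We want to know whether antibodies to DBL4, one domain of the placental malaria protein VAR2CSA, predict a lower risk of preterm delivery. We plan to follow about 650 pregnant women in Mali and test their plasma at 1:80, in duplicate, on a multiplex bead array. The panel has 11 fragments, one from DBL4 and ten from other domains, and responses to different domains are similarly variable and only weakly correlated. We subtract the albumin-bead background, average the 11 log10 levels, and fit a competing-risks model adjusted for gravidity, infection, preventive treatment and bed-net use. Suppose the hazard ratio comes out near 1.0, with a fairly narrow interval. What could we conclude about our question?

The detail to notice is that our question concerns DBL4, but DBL4 supplies only one eleventh of the score in our model. Averaging would do little harm if the responses rose and fell together, because the mean would then stand in for any one of them. Here they are weakly correlated and similarly variable, so most of the variation in the score comes from the other ten fragments.

We can estimate roughly what that costs. With 11 independent responses, DBL4 would correlate with the mean at about 0.3, rising to about 0.4 if the pairwise correlations were 0.1. Suppose DBL4 alone carried a useful hazard ratio of 0.7 per standard deviation. We would then expect only about 0.85 to 0.9 per standard deviation of the average. With 650 women, and probably only some dozens of preterm deliveries, that could easily appear as a result near 1.0. The narrow interval describes the average, and adjusting for gravidity and the other covariates does not recover the diluted signal.

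We could therefore conclude that the overall antibody level across this panel shows little association with preterm delivery, while our question about DBL4 remains open. Fortunately, we will already have the measurement we need. We should specify the background-subtracted log10 DBL4 level as the primary predictor in the same adjusted competing-risks model, and treat the other fragments as secondary analyses with correction for multiple testing.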